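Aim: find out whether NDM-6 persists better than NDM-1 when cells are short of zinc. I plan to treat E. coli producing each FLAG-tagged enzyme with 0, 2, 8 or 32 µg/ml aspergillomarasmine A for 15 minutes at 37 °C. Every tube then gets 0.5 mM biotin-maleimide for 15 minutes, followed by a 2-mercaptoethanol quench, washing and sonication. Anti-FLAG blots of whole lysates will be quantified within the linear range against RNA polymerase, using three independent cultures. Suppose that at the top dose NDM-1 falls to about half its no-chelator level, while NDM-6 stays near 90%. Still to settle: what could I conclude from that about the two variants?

I'm measuring how much enzyme remains relative to each variant's own untreated level, so unequal expression largely divides out. Whole lysates include aggregated and membrane-bound protein, which makes a fall in FLAG signal most likely degradation. Half versus 90% is also a comfortable difference for a linear blot.

Could the maleimide be causing the loss? It can modify the active-site cysteine once zinc leaves, preventing rebinding and perhaps encouraging proteolysis. My no-chelator tubes cover general probe damage, but not that interaction. To overturn the comparison, though, the adduct would have to create most of the gap between two enzymes that otherwise persist equally well. That seems unlikely. Both carry the same cysteine, it is largely protected until zinc is lost, and zinc-free NDM-1 is already readily degraded in the periplasm. The probe could shift the percentages, but it would mostly be marking protein that is already vulnerable. I'd only need probe-free tubes if I wanted unperturbed decay rates.

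I also need to watch the clock. The chelator stays in during labelling, so exposure is about 30 minutes, plus handling. Both variants get the same treatment, so this changes how I describe the result without affecting the ranking.

I would conclude that NDM-6 persists better than NDM-1 during acute zinc restriction in E. coli, retaining about 90% versus 50% at 32 µg/ml under these conditions. That fits a stabilising effect of its A233V substitution. The FLAG blot alone wouldn't tell me whether NDM-6 holds zinc more tightly or better resists proteolysis without it, or whether the surviving enzyme is active.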